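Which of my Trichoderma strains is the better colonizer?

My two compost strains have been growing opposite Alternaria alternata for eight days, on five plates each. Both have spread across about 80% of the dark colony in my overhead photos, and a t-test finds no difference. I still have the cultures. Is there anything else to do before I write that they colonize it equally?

Matching percentages arise whenever strains spread equally far on top, even if one grows more densely or also invades underneath, along the agar. Your photos therefore cannot establish equal colonization.

Harvest each entire Alternaria colony, including its overgrowth and bottom layer, but nothing beyond its edge. Homogenize it and extract a known fraction by weight. Count Trichoderma copies by absolute qPCR, using a standard curve and specific primers for a target that is single-copy in both strains. Multiply up for dilution and the fractions extracted and assayed, then repeat your test on log10 copies per colony.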